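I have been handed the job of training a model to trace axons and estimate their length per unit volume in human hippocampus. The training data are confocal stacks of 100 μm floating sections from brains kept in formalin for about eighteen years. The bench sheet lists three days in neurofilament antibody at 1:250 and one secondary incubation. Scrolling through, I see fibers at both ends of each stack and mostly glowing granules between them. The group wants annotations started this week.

Axons have no reason to gather where the blade passed. If I annotate these stacks, the model will trace only what the antibody reached, and length density will come out low. Optical loss would not explain fibers reappearing at the far face. Those fibers also tell me the epitope survives, so I may need neither retrieval nor clearing.

I need new staining first. The granules are probably autofluorescent, so I will request 18–24 hours under ultraviolet light before labeling. The essential change is three consecutive 72-hour primary incubations, shaking at 4 °C, with antibody made up anew at 1:250 each time. After washing, the sections should get two fresh two-hour secondary incubations.

There is little evidence at this thickness, so I want neighboring sections with one and two rounds, plus a no-primary control. I will hold the imaging settings constant and see whether the central gap in background-subtracted signal closes. If it persists, we need a different neurofilament antibody. I will tell the group that annotation must wait about eleven days.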